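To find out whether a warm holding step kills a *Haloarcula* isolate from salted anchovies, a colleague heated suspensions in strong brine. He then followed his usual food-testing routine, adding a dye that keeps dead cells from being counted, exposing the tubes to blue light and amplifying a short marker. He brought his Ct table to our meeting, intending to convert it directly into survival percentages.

Those percentages could show survivors where there are none. His dye, propidium monoazide, loses effectiveness at high salinity, an S-layer may impede it further, and a short marker offers few sites for it to block.

The repeat should borrow the preparation for *Halobacterium*, which remains intact in 2 M NaCl, 25 mM KCl and 15% sucrose. Adding 5 mM EDTA for ten minutes takes its S-layer apart without reducing the signal from living cells. Dye follows at 50 µM, with ten minutes of darkness and forty of illumination on ice. The decisive pairing is spheroplasts with a product of around 580 bp. In that organism, one expects ten or more cycles of suppression from the pair, about six if EDTA is left out, and about three from a short product.

Transfer to *Haloarcula* cannot be assumed. He should verify that live cells round up without lysing and show almost no dye-induced Ct shift, while fully killed cells shift at least ten cycles. Known mixtures and plate counts should then support the assay before he quotes any percentage.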